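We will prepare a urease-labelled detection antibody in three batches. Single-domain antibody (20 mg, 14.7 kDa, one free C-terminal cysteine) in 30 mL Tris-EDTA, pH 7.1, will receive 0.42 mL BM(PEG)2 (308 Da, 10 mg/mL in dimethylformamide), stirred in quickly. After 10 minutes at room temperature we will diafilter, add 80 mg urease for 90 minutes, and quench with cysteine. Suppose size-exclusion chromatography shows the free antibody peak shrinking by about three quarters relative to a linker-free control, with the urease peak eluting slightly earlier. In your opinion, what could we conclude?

I'll work out the amounts first. The antibody is 1.36 μmol, about 45 μM, and the linker is 13.6 μmol, a tenfold excess. At that concentration, thiols should react within seconds to a minute, whereas maleimide hydrolysis at pH 7.1 takes many hours.

Could antibody dimers explain the shrinking peak? Each thiol initially faces twenty free-linker maleimides per antibody, against an average of about half an antibody-bound maleimide during the reaction. With quick mixing, I estimate that roughly 5% of the antibody ends up in dimers. That is far short of 75%, and they would appear separately near 29 kDa.

Could urease run out of sites? Assuming the jack bean hexamer of about 545 kDa, 80 mg is 0.15 μmol. Attaching three quarters of the antibody needs about seven per hexamer, or just over one per subunit, which its accessible cysteines can accommodate once diafiltration has removed competing linker. That adds roughly 100 kDa, increasing the radius by only around 6%, so I'd expect just a slight shift.

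I would conclude that conjugation worked, with roughly 70 to 75% of the antibody attached, averaging six to seven antibodies per urease hexamer, given comparable recovery in the control. Antigen binding and urease activity need their own assays before you use it for detection.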